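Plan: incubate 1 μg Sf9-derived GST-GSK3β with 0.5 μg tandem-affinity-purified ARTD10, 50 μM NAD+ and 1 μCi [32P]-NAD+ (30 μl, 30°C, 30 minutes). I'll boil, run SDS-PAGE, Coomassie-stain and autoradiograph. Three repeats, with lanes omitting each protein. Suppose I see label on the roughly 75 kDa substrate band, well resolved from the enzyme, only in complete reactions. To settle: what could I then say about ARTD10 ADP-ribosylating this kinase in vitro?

The amounts are comfortable. You have roughly 13 pmol of fusion protein, 4 pmol of ARTD10 and 1,500 pmol of NAD+. Even ten automodifications per enzyme would consume only about 3% of the NAD+. At roughly 1,500 dpm per pmol, labelling a tenth of the substrate once gives about 2,000 dpm, which is readily visible.

Could the label sit on GST? It makes up a third of the fusion, and your omission lanes don't locate the site. To mislead you, though, it would have to carry essentially all the signal. GST is compactly folded and generally a poor acceptor in these assays, whereas GSK3β offers flexible termini, so that is unlikely. An equimolar GST lane, about 0.35 μg, would cheaply confirm this.

Free ADP-ribose from NAD+ hydrolysis could also attach chemically, but that reaction is slow. A few micromolar for 30 minutes should contribute little beside enzymatic transfer.

You could therefore say that ARTD10 ADP-ribosylates GST-GSK3β in vitro, most likely on the kinase itself. The omission lanes and clear separation exclude enzyme automodification and labelling by the substrate preparation alone. Sites, stoichiometry and modification in cells would need separate experiments.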